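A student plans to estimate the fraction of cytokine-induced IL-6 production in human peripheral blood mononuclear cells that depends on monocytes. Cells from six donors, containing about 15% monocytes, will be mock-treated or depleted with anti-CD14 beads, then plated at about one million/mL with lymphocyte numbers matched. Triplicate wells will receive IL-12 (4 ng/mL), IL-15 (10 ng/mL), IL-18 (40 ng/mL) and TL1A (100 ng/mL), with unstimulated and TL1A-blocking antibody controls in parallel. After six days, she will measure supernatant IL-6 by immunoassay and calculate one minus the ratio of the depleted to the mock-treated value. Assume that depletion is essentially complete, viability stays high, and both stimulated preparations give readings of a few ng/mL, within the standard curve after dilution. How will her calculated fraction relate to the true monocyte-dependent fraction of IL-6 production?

Her calculated fraction should be close to the true monocyte-dependent fraction.

Matching lymphocyte numbers means that the two cultures differ essentially in whether monocytes are present. The depleted value measures production without them, so one minus the ratio gives the share that requires them. This includes both IL-6 made by monocytes and IL-6 that they induce other cells to make.

Monocytes do carry IL-6 receptors, and uptake could selectively lower the mock-treated reading, making her underestimate the fraction. To matter, however, it would have to remove a substantial part of the IL-6. A few ng/mL is roughly 10^11 molecules per mL. About 150,000 monocytes per mL, with perhaps a thousand receptors each, provide around 1.5 × 10^8 binding sites. Even if every site were occupied and replaced every two hours for six days, they would remove only about 10^10 molecules, or roughly a tenth of the total. Actual removal should be smaller, because occupancy is partial at this concentration and activation tends to reduce surface receptor. T cells also bear the receptor and are present in both preparations.

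Uptake should therefore shift the result by no more than a few percentage points, comparable to ordinary assay variation. She can calculate the fraction for each donor, subtracting the corresponding unstimulated values if they are appreciable, and report the mean and confidence interval across the six donors.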